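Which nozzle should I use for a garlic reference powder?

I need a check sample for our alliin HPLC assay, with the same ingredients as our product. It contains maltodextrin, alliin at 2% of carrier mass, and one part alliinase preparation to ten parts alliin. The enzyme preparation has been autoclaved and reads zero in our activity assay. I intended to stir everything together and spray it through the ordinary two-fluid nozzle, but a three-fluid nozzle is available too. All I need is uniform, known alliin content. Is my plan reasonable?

Your single mixed feed is the right choice.

The arrangement needs more thought when active alliinase is dried with alliin. Those two react in a shared beaker, and even with separate feeds they can react during the second or so that a droplet takes to dry. For that job, alliin belongs in the inner channel and enzyme in the outer. The opposite order sacrifices yield, probably because alliin moves into the core, where enzyme remains wet and working longest.

Your preparation, however, is autoclaved and has no activity. It is simply background protein, and alliin can sit beside it without being converted. Keeping them apart would gain you nothing, while mixing them thoroughly helps give the uniformity you need.

Dissolve the maltodextrin and alliin, disperse the protein finely, and keep the feed stirred so that any aggregates do not settle. Spray it at your usual mild settings. Then assay several portions of the powder to assign its alliin content and confirm uniformity, and store it in dry, sealed vials.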